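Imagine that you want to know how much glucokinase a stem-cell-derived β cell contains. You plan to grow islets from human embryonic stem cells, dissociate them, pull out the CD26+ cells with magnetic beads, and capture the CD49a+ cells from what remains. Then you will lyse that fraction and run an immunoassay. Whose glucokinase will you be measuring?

You will measure every captured cell's enzyme. With one embryonic line and protocol, insulin-negative δ cells accompany the β cells, reaching roughly a sixth of the fraction. Insulin paired with glucagon or SLC18A1 won't identify them. Not every lab sees the same thing, so check yours. Stain sorted and unsorted cells for insulin, somatostatin and nuclei, alongside a no-primary control. Count somatostatin-only cells across several hundred nuclei. If there are enough to matter, report their share, say "β-enriched," and co-stain glucokinase with each hormone before assigning it.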